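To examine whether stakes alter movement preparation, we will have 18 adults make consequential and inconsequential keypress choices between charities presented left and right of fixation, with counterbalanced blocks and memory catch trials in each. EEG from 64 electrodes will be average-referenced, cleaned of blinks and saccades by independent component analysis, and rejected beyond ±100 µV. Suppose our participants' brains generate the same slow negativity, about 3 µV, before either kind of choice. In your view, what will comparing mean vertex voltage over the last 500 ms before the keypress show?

The comparison should show a negativity of about 3 µV before both kinds of choice, with no reliable difference between them beyond sampling noise.

Participants may well look between the charities more often when the choice matters, which raises the question of residual eye artifact. To create or hide an effect, that residue would have to reach a microvolt or more at the vertex, with a consistent sign, in the last half-second of one condition. This is unlikely here. Horizontal eye movements produce opposite voltages on the two sides of the head and very little at the midline, and leftward and rightward glances tend to cancel across trials. Blinks and vertical movements reach the midline more readily, but they are much weaker at the vertex than at the forehead, and component removal takes out most of what arrives. Any remaining condition difference is probably a few tenths of a microvolt at most.

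Counterbalancing handles block order, and both conditions share the memory task. The design should recover the two matching potentials as planned.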